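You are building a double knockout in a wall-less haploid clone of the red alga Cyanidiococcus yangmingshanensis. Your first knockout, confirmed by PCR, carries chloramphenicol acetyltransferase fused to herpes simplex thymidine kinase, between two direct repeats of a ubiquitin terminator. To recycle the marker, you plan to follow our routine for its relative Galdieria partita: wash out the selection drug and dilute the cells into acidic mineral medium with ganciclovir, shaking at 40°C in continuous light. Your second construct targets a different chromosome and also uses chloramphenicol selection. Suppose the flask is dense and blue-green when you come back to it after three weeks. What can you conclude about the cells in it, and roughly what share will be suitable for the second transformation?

A dense blue-green flask tells me that something photosynthetic grew during three weeks. Cells that have looped out the marker would give that colour, but so would cells that still carry it and tolerate ganciclovir. The original PCR confirms the knockout without showing that the kinase makes this species sensitive.

Contamination seems unlikely in hot, acidic mineral medium. Kinase mutations could give survivors that remain chloramphenicol resistant, but I would expect those to be rarer than recombination between direct repeats. The second target being on another chromosome does not help, because any retained acetyltransferase would defeat the second selection.

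My larger concern is whether the drug kills at all efficiently here. It must enter from acidic medium, be phosphorylated by the fusion protein and then by host enzymes, and disrupt replication. Success in Galdieria does not establish those steps. Galdieria takes up a wide range of organic compounds, whereas Cyanidiococcus lives mainly by photosynthesis and may admit a nucleoside analogue much less readily. Lacking a wall does not get the drug across the membrane.

The arithmetic makes partial inhibition dangerous. If, for illustration, one cell in ten thousand starts without the marker, its descendants need a lead of about thirteen doublings just to draw level. After a hundredfold dilution, the marked cells need only seven doublings to fill the flask, which they could manage in three weeks even while badly slowed. Complete killing would instead leave mostly recombinants, and the final flask would look the same.

I therefore cannot conclude that the marker is gone, or calculate a share from this observation. My working expectation is that only a minority will be suitable, possibly almost none. I would isolate single clones by limiting dilution and transform only one that both gives the excision product by PCR across the locus and has regained chloramphenicol sensitivity. I am sure the bulk culture should not be trusted as it stands, but only moderately inclined to the low share, since drug sensitivity here is unmeasured.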